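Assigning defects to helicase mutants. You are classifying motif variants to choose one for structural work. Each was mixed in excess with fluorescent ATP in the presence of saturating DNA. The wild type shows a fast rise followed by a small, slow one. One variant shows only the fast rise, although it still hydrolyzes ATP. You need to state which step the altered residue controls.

A hasty assignment would say that the variant cannot change conformation, when it may simply hold diphosphate less tightly. Released product loses its enhancement, and that loss can offset the slow rise exactly when it occurs.

Measure product affinity for each protein on DNA before classifying it. Fit kobs = kon[diphosphate] + koff, verify koff with an unlabeled ADP chase, and compute Kd = koff/kon. The retained fraction is about [E]/([E] + Kd). At 10 µM enzyme after mixing, a shift in Kd from 1 to 5 µM lowers retention from roughly nine-tenths to two-thirds, enough to hide a small phase.

Repeat the comparison at the highest practical enzyme concentration, using one analog whose product Kd is well below it for both proteins. The triphosphate must still bind rapidly and be cleaved. If the phase returns at the cleavage rate, check that it persists with similarly labeled ATPγS, under verified negligible hydrolysis, before placing it ahead of chemistry.

Recovery with another label does not prove masking, since labels can sense different changes. If retention stays poor, fit release explicitly and leave the defect unassigned.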